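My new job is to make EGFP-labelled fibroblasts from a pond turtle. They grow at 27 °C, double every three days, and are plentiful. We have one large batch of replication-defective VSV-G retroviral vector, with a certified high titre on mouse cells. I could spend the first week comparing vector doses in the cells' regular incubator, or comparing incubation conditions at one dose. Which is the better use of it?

A weak stock is what anyone would fear first, but the certified titre covers that.

That titre, though, describes performance in a warm-blooded host, and I would be using the vector somewhere much cooler. Activity measured in one environment needn't carry over to another, and a dose series would repeat the same handicap in every well. I might decide that these cells are inherently hard to transduce.

Loggerhead fibroblasts transduce poorly at 26 °C and better with 12–20 hours at 37 °C, probably because of the vector's enzymes. For a pond turtle, both the benefit and the heat tolerance are only suspicions.

I'll compare conditions, then, treating infection temperature as a separate choice from growth temperature. Replicate wells will get the same dose for 16 hours at 27, 30 or 37 °C, at biosafety level 2. Each temperature also needs vector-free wells with and without polybrene, which should distinguish heat injury from reagent toxicity. Everything returns to 27 °C in fresh medium, for scoring on days three and seven. I'll adopt whichever gives the most living green cells that resume dividing. If 37 °C harms them, I'll shorten the exposure or settle for 30 °C.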